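"The senescent cells are gone" would be my mistake on seeing almost no β-galactosidase stain a week after a bafilomycin pulse. The chemotherapy-treated cells otherwise still look senescent. The drug probably leaves the lysosomal enzyme behind the stain disabled.

Worms lacking the RNA regulators GLD-1 and GLS-1 would fool me too. Their germ cells enter meiosis, yet fail to stain for the meiotic marker HIM-3, for unknown reasons. Both readouts depend on something that the perturbed cell must supply.

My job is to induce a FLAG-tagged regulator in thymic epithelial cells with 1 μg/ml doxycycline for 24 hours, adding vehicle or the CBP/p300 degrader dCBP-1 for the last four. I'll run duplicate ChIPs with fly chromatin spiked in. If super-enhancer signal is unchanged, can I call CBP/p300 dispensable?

My cells must also supply what I detect, and a broad treatment can shift that supply independently of the process under study. The tagged protein corresponds to the enzyme or marker, but here the error probably runs upward: even brief CBP/p300 degradation can raise an inducible transgene's expression, on evidence from one line. Extra protein could conceal weaker binding, and the spike-in wouldn't correct that.

So I could report only unchanged signal at equal doses. I'll blot nuclear FLAG on this exact schedule and, if levels differ, titrate doxycycline in the degrader arm until they match. Only persistent signal with matched protein and verified depletion would make CBP/p300 largely dispensable for those four hours.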